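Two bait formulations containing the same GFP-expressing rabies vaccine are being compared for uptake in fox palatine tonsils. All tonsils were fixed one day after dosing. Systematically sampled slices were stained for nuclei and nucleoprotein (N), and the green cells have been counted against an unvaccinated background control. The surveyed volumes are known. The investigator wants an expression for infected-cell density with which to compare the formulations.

Divide the existing green-cell count by the surveyed volume, and compare the formulations using one density per animal.

To derive this, let a volume V contain I infected cells, each identifiable by cytoplasmic N. Let f be the fraction of those cells without detectable GFP. Once autofluorescence is excluded, the green count is G = I(1 − f). The measured density G/V therefore equals the desired density I/V multiplied by 1 − f.

That factor matters in fox tonsils from day 2 onward, when N accumulates and some strongly stained cells lack GFP. A series extending to those days has to be counted by N, or its later values will be too low.

Here every tonsil was fixed on day 1, when the markers coincide. Hence f is approximately zero, G is approximately I, and the density is G/V. Include surveyed regions without foci in V. The early agreement rests on limited qualitative evidence, and a look at the existing N channel can confirm it. The green counts need no correction.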